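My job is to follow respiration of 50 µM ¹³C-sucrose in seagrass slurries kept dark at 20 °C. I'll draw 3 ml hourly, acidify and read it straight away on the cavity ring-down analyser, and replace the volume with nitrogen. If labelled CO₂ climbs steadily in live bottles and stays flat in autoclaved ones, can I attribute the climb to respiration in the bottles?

Each withdrawal carries active material with it, and such material goes on changing while it awaits measurement. Thawed brain in a warm, slow stain digests itself, probably before the stain gets in.

My equivalent would be cells turning leftover sucrose into ¹³CO₂ inside the vial, which even mercuric chloride may not prevent. That is why stored vials need checking against substrate loss in frozen partners.

That error needs waiting time, though, and my samples are read as they are drawn. I can attribute the climb to the bottles without a frozen series to check storage. I'll fit the slope with the usual corrections for withdrawals, headspace, dilution and native sucrose.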